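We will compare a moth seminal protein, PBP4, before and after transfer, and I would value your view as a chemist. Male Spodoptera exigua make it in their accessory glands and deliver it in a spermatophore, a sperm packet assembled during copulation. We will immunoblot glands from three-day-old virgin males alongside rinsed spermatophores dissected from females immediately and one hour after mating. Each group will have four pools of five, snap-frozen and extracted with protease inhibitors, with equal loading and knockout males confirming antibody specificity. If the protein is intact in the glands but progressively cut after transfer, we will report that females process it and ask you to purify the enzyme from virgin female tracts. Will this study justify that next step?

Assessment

Cleavage after transfer would tell us when PBP4 is cut, but choosing a tissue for purification requires knowing who supplies the enzyme.

We can first set aside damage during handling. Snap-freezing and inhibitors limit proteolysis in the extract, and a consistent increase between zero and one hour in identically treated spermatophores would point to a real process. Knockout males address antibody specificity, while four pools per group should reveal a substantial shift. Loss of protein from the packet could weaken the intact band, but would not by itself create smaller fragments.

The harder problem is that a spermatophore contains more than accessory gland secretion. It combines sperm with fluids from several regions of the male tract, and male moths contribute proteases to this mixture, including enzymes that activate sperm. A substrate can remain intact in the gland simply because its protease is stored elsewhere, or as an inactive precursor. Ejaculation mixes the components and starts the reaction. We would then see intact protein in the glands, a little cleavage immediately after mating and more an hour later, with no female contribution at all.

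Female tracts have proteases too, and these would give the same pattern if they reached the contents. Rinsing cannot distinguish the two sources, since it removes surface material and leaves whatever is inside. Indeed, male enzymes already share the packet with PBP4, whereas female enzymes must gain access. We could even purify a female digestive protease that cuts PBP4 in a tube but never does so naturally.

So this study alone would not justify the purification, and a male enzyme seems at least as likely as a female one. Before committing, we should incubate mixed secretions from the whole male tract for an hour without inhibitors, with and without virgin female tract extract, alongside glands alone. If the male mixture reproduces the spermatophore fragments, we should look in males. If those fragments require female extract, your proposed purification becomes worthwhile.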